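In young mice infected intranasally with Bordetella pertussis, lung-draining lymph nodes can yield a hundred or more colonies per mouse while sections show bacteria only on the capsule or in surrounding tissue. This happens on day 5 with at least some strains that make active pertussis toxin. A strain with inactive pertussis toxin but active adenylate cyclase toxin also gives positive cultures, yet is abundant inside the lymphoid tissue. The usual reading, that colonies from a homogenate prove entry into that tissue, confuses these two situations.

The likely explanation is that bacteria on the capsule and attached tissue are homogenized with the node. However, thin sections could miss a sparse interior population that also contributes colonies. Flow cytometry leaves this open, because some wild-type bacteria associate with B cells, but could bind them during tissue digestion.

By default, pair culture, which shows viability, with counts by compartment, which show location. The preparation below is workable, though not known to be better than others.

1. Collect separate, matched nodes for plating and imaging on the same day. Detect bacteria with a fluorescent reporter, confirming that recovered colonies retain it, or with antiserum, which also stains debris.
2. Treat imaging nodes with 4% paraformaldehyde and then 30% sucrose, each for 24 hours at 4°C. Cut 10 µm longitudinal cryosections and stain with anti-B220, anti-CD3 and DAPI. These stains distinguish B-cell and T-cell zones but do not specifically mark the capsule or lymphatics.
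3. Tile whole sections at 40×. Count bacteria separately in each zone, on or just beneath the capsule, and in surrounding tissue.
4. Sample several depths. Multiply colonies per node by the fraction of a node's volume imaged to estimate the sightings expected if those bacteria were inside. If that predicts only one or two, cut more sections before trusting an empty interior.
5. To check whether attached tissue inflates your counts, trim and rinse nodes from about three infected animals without tearing the capsule, then plate the nodes, trimmings and rinse separately. If the trimmings and rinse hold a large share of the colonies, try routine trimming first and report the fractions separately. If most colonies stay with the node, rely on sections for location, since the bacteria could still be on or just beneath the capsule.

Allow for the same mismatch with other bacteria, hosts, routes or nodes, where it is unproven. Claim entry when you see intact bacteria in T-cell or B-cell zones, and call them mainly peripheral when adequate sampling finds them only at the margins. With culture alone, report only that viable bacteria are associated with the node.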